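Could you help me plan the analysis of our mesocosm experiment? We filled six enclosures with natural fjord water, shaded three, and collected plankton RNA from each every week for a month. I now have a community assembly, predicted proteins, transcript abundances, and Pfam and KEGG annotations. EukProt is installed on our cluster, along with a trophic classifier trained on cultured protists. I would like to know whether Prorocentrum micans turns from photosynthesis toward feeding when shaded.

The usual approach is to extract your species' transcripts with one good database, but that choice can create or erase a trophic switch. A bin captures only transcripts resembling its reference, so the classifier reads reference gaps as unexpressed genes. Bootstrapping reads cannot reveal this, and accuracy on cultures does not account for it. Your priority is to bin twice.

1. Add a second database, such as PhyloDB. Check both for your species and add transcriptomes for missing local taxa. Note shared source transcriptomes, because they make agreement less informative.
2. Search your proteins against each database separately with identical settings. Start with best hits above 90% identity, a workable but unvalidated cutoff.
3. Build a Pfam expression profile for each species, enclosure, week and database. Keep the model's selected features, fill missing ones with zeros, and apply the scaler fitted to its training data. Classify only profiles meeting its completeness rule, such as more than 800 expressed Pfams.
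4. For each treatment and week, take the majority call across enclosures within each database.
5. Plot the two sets of calls side by side, marking insufficient data differently from disagreement. A shading response found with only one database is unresolved. Investigate it by comparing the bins' contigs and detected model features.
6. Sum transcripts per million by KEGG pathway within each bin. Across treatments and weeks, compare photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy. Phototrophs also use catabolic pathways, so these only suggest feeding.
7. Check even matching calls against those pathways and the species' known biology, since both databases can mislead you together.

Report a predicted response only if it survives the database change and fits the pathways. Confirmation requires feeding measurements. The evidence for such reversals is narrow and does not establish how often they occur, which database is better, or whether pooling databases helps.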